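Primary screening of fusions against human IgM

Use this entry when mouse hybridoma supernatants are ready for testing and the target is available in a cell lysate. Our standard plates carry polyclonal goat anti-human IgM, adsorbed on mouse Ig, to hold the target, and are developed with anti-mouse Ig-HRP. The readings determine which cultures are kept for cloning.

1. Develop a duplicate plate with protein G-HRP, which ignores IgM. Even adsorbed capture serum can retain mouse IgM, so the standard plate may flag cultures merely for secreting it.
2. Coat the duplicate with F(ab')2 anti-human IgM, because intact goat antibody binds protein G.
3. Include irrelevant mouse IgM on both plates, because cross-reactivity varies by lot. It must be blank with protein G.
4. Advance double positives that require lysate, as these are IgG candidates. Isotype standard-only positives before discarding them, since protein G can overlook weak IgG.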